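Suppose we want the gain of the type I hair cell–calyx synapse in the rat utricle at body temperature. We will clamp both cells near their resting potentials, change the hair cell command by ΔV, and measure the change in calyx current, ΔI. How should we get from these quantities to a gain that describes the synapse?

The usual approach takes ΔI/ΔV from any responsive pair, which assumes that a response proves the hair cell was clamped. In young mouse crista near room temperature, that assumption sometimes fails: an unsealed pipette still evokes similar calyx currents. Warm rat utricle therefore warrants an independent test.

We can derive one from the presynaptic current:

I = V/R + C(dV/dt) + I_gated(V).

With a sealed cell, the leak resistance R is high, the membrane capacitance C produces transients, and gated channels add curvature. With an open pipette, the membrane terms vanish, leaving a straight line through the origin. At roughly 10 MΩ, −100 mV drives about −10 nA. An open tip conducts without K+ too, so we test with every solution.

Before and after each protocol, turn off leak subtraction and whole-cell cancellation, which conceal the first two terms. Move to −100 mV and step ±10 mV, requiring transients and, as a working cutoff, R above 100 MΩ. Then step from −130 to 0 mV, requiring curvature unless the channels are blocked. Report ΔI/ΔV as gain only for protocols that pass at both ends.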